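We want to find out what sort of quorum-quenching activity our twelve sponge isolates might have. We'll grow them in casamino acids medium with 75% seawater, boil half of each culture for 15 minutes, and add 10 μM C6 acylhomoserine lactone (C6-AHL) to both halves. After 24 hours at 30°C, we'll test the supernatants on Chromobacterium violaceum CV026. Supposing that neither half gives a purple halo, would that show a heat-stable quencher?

Consider what the two halves still have in common. Boiling changes the cells, but both sets remain in the same liquid for the same time. When an effect survives the destruction of its supposed source, it may come from the background, and comparing two tubes that both contain that background cannot expose it.

Your background is seawater casamino acids medium, which, like seawater R2A, can wipe out the CV026 response to this dose even when uninoculated. All twelve isolates would appear to make something heat-stable, and you could spend months fractionating cultures for a product that doesn't exist. Whether the medium damages the AHL or disturbs the biosensor is unresolved, so don't rely on adjusting its pH.

Use the medium only to grow the cells. Pellet two 0.5 mL portions of each culture, wash them, and resuspend each in 0.5 mL of phosphate-buffered saline (PBS). Heat one at 100°C for 15 minutes and let it cool, then add C6-AHL to 10 μM in both and in a tube of cell-free PBS. Shake at 30°C for up to 24 hours, and check that the pH ends below 7.5. Halo loss with boiled cells would then suggest adsorption or heat-stable activity, provided that the cell-free tube gives a clearly purple halo.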